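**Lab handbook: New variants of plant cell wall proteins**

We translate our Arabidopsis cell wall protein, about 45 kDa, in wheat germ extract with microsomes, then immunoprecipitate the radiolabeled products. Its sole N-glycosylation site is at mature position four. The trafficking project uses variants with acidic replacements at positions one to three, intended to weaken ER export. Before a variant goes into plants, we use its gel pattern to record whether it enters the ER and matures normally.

The usual approach is to confirm that the sequon is intact and label the upper band as glycosylated. However, that band may be precursor, and acidic residues between the cleavage site and sequon can prevent glycosylation without disturbing cleavage. Such a variant runs 2–3 kDa below wild type. Nor must removing an export motif improve glycosylation, since wild type can be modified despite binding its receptor there during synthesis.

1. **Build three standards.** Change the acceptor asparagine to glutamine alone, with the acidic replacement, and with a cleavage-blocking mutation. These mark the glycan-free protein, any charge effect and the uncleaved chain.

2. **Compare samples with and without proteinase K.** Score protected bands only, because untranslocated precursor can follow membranes into immunoprecipitates. At about 0.11 kDa per residue, its signal peptide can mimic a glycan.

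3. **Run everything side by side.** Let the 17 or 26 kDa marker leave the gel so that small shifts resolve.

4. **Compare the variant with its double mutant.** This is the most informative pair because their charges match. A variant running higher carries a glycan. One matching both the double mutant and the glutamine-only standard, below wild type, is cleaved but unglycosylated. If those standards differ, consult the uncleaved control to separate failed cleavage from altered mobility.

5. **Digest with Endo H.** This checks the assignment independently. Wild type should fall to about the level of an unglycosylated variant, which should not move.

6. **Account for any lost glycan.** Confirm that the glutamine-only protein binds and is secreted, then compare motifs in that background. Removing a nearby glycosylation site can itself strengthen receptor crosslinking. A photocrosslinker replacing the asparagine also removes the glycan.

Repeat this for every variant, and check again in plants. The effect rests on limited in vitro comigration evidence, other labs' findings are mixed, and acidic replacements sometimes leave glycosylation intact.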